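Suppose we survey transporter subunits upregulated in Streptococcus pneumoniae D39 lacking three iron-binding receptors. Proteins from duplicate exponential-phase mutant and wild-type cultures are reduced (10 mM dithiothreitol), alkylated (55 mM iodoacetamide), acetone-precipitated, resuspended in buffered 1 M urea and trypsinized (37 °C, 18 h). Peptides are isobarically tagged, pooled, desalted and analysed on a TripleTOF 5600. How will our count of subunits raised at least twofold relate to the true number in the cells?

A subunit enters the count only if it is recovered, identified and measured above the threshold. Since mutant and wild type are prepared alike, proportional losses should cancel in their ratio. That cancellation does nothing, however, for a protein lost from both samples, which yields no ratio at all.

Such losses are selective here. An ABC importer typically has a substrate-binding lipoprotein, cytoplasmic ATPase subunits and one or two very hydrophobic permeases. After acetone precipitation, permeases redissolve poorly in 1 M urea without detergent. Their membrane segments also contain few lysines and arginines, so even an 18-hour digest gives few usable peptides, and long hydrophobic ones are easily lost during desalting and chromatography. Binding proteins and ATPases have large soluble domains and fare much better. Permeases make up roughly a third to a half of the distinct subunits in these systems and are usually transcribed with their partners, so missing most of them would remove a substantial part of the true total.

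The ratios have their own bias. Unchanged peptides co-isolated with a target contribute reporter ions to every channel, and this added background pulls ratios towards one. As an illustration, background equal to the wild-type signal turns a true 2.5-fold rise into 1.75-fold. Scarce peptides suffer most, so poorly recovered subunits are penalized again. Noise in duplicate cultures could lift a few proteins over the threshold, but is unlikely to offset both losses.

The count will most likely be a substantial underestimate, dominated by binding proteins and ATPases, with many induced permeases absent. A missing subunit should be recorded as unmeasured, and no fixed correction factor will recover the true number. A detergent-solubilized membrane fraction with a complementary protease would improve coverage, while targeted mass spectrometry could check borderline ratios and transcript measurements could flag missing operon partners.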